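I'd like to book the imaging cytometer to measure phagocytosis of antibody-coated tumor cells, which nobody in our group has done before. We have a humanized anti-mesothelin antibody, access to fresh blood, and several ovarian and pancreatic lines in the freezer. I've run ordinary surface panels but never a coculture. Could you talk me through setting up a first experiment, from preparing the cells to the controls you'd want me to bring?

I'd start with monocyte-derived macrophages and one mesothelin-positive line, booking the instrument for a week after the blood draw. Isolate CD14 monocytes from PBMCs and culture them for six to seven days in RPMI with 10% FBS and 50 ng/mL M-CSF, feeding on day three. Fresh monocytes would save the week, but may struggle to engulf targets larger than themselves. That doesn't hold everywhere, so check them alongside macrophages before taking the shortcut. Meanwhile, screen your lines with your antibody. OVCAR-3 is a good candidate. Lift with Accutase or EDTA, since trypsin can strip antigen.

Label targets with about 0.5 µM CFSE, wash well, and coat for 20 minutes with antibody at 0.1, 1 and 10 µg/mL. Mix 200,000 macrophages with 400,000 targets in low-attachment wells for two hours at 37°C. Then chill, Fc-block, and stain with CD11b-APC and a fixable viability dye. Strain and bring each sample in about 50 µL, fixed if timing is tight.

Bring no-antibody and matched isotype controls, a coculture kept on ice to show attachment without uptake, each cell type alone, and single stains for compensation. Cetuximab on an EGFR-positive line makes a useful positive control.

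Collect about 5,000 focused macrophages at 40x and score the percentage with CFSE inside an eroded CD11b mask. Avoid a tight singlet gate, which discards macrophages that have eaten, and score whole cells separately from small fragments. If uptake is weak, try four hours or your brightest line, then repeat the working conditions in three donors.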